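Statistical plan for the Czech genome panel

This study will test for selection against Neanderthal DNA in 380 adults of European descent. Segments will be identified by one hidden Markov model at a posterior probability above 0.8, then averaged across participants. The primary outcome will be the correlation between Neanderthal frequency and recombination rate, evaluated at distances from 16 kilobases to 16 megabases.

Our range includes tens to hundreds of kilobases, where European Neanderthal maps from different programs agree only weakly, although they agree well above several megabases. Some correlate negatively with recombination at the finest scales, with uneven segment detection the leading explanation. We will therefore add a second program and analyze mean probabilities alongside thresholded calls. After separating scales with Haar wavelets, we will correlate the maps with each other and with recombination at every scale. If results conflict, our first response will be to limit selection claims to scales where they agree.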